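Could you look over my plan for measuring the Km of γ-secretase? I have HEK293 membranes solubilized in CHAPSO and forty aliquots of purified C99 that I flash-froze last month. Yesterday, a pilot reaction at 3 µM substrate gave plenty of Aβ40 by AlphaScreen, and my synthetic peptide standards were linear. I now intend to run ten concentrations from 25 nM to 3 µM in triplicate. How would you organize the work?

Bead counts at low substrate can be wrong even when the top of the curve looks excellent. Frozen C99, especially after a week at −80°C, can stay highly active while giving scattered, lagging or stepped low points. Aggregated Aβ probably bridges the beads, which synthetic standards fail to mimic. Your pilot therefore cannot validate those aliquots.

Plan around a new purification. While it runs, preincubate the diluted, solubilized membranes at 37°C for two to three hours. Elute, neutralize and quantify the C99, then start reactions immediately at 0.25% CHAPSO.

Read promptly, with C99 diluted below 5 nM and matched in the standards, because it competes for the N-terminal antibody. Also read serial dilutions of your lowest-substrate reactions. Calculated Aβ times dilution factor should agree within replicate error. If no range agrees, repeat with fresh substrate. Fit passing data to v = Vmax[S]/(Km + [S]) and report an apparent Km.

The storage effect rests on one laboratory's observations, so you can check your aliquots with the same dilution test. They may still serve for activity checks at saturation.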